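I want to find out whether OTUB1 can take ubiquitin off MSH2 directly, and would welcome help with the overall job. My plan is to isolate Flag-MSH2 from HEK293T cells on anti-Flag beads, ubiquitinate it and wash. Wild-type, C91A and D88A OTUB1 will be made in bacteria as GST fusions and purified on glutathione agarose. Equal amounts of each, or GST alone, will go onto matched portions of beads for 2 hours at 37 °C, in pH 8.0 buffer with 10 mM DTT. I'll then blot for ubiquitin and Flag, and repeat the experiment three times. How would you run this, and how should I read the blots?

If wild-type OTUB1 reduces the ubiquitin smear relative to GST and C91A, with comparable MSH2 recovery, that supports direct removal. An unchanged smear means no detectable cleavage. D88A is less decisive, because it can affect catalysis as well as E2 inhibition.

Could inactive recombinant enzyme give a false negative? That is unlikely. OTUB1 folds well in bacteria, needs no eukaryotic modification and generally tolerates GST, while pH 8 and fresh DTT suit its catalytic cysteine. Two hours with roughly 1 µM enzyme is a reasonable exposure. A tube of K48 diubiquitin alongside will document the activity of your preparation.

Wash out the ubiquitination machinery and ATP thoroughly, omit cysteine protease inhibitors, and keep the beads mixing. Blot the supernatant too, since DTT can release antibody and bound MSH2. Include a K48-specific blot, as that is the linkage OTUB1 cleaves, and expect chain shortening without necessarily complete stripping.

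The straightforward reading holds. Reproducible, Cys91-dependent loss indicates direct deubiquitination, and persistent K48 chains argue against it under these conditions.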